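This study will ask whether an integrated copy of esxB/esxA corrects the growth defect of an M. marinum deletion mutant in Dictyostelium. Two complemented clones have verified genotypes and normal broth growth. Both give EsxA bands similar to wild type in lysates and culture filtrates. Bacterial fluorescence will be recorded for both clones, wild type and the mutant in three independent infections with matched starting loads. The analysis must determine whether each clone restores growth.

Proceed with both clones and apply the standard growth comparison. Blots can understate rescue when a genetically correct complement makes too little EsxA to detect but enough to support growth. These clones show wild-type-like bands, so that concern does not arise and no detection-limit work is needed.

For each infection, calculate fold change at 72 hours and then (complement − mutant)/(wild type − mutant). Report each clone's mean and its variation between experiments. Conclude that growth is restored if the clone reproducibly exceeds the mutant and approaches wild type.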